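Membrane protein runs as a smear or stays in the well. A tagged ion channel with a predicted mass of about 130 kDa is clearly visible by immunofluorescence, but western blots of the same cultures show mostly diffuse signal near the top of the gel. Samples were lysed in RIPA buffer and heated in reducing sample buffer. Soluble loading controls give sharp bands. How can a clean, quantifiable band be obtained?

The likeliest cause is heating, which aggregates hydrophobic membrane proteins even in SDS while leaving soluble controls sharp.

1. Split one lysate and compare your usual heating with 30 minutes at room temperature or 37 °C, using final concentrations of 2% SDS and 50 to 100 mM DTT.
2. If material stays in the well, lyse in 2% SDS with protease inhibitors, shear the DNA and spin. Try adding 4 to 8 M urea, unheated, for stubborn aggregates.
3. If a broad band remains above 130 kDa, use PNGase F to test for glycosylation.

Run 10 to 20 µg on a 7.5% gel beside an untagged control, and wet transfer overnight in the cold with 10% methanol. Before quantifying, check linearity with a dilution series.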